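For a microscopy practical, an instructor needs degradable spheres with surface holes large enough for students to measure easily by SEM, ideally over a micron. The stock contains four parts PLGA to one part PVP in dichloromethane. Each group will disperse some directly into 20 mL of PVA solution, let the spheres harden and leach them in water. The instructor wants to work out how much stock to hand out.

Ordinarily one dispenses only what the water can dissolve, about 0.2–0.3 mL, yet that favors holes too fine for this purpose. Stock volume governs how quickly solvent leaves the droplets. On one unproven account, modestly exceeding saturation gives PVP pockets time to enlarge, while a greater excess lets them drain away. Hole size should then rise and fall: expect submicron holes at 1% v/v, micron-sized ones at 2–2.5%, and tiny ones or none from 3%. Therefore dispense 0.02 × 20 mL = 0.4 mL. Evidence is sparse, so check 0.3, 0.4, 0.5 and 0.6 mL before class.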